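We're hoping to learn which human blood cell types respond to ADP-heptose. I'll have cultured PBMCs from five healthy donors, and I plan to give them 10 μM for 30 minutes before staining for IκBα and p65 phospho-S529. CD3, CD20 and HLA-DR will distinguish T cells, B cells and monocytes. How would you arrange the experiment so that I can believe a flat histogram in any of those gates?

Start by giving each gate a stimulus that works on it. PMA needs no help from ionomycin to activate NF-κB in essentially all your T and B cells, but it won't robustly activate the monocytes. LPS covers those, and leaves lymphocytes unactivated at 30 minutes. Either control used alone would leave a flat histogram somewhere uninterpretable.

1. Beside each donor's ADP-heptose tube, run vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS, all at 200 μL.
2. After 30 minutes in a 37°C bath, add 2 mL BD Phosflow Lyse/Fix for 10 minutes at 37°C.
3. Use BD Perm Buffer II for 30 minutes on ice, then block and stain.
4. Compare every gate with its vehicle counterpart, accepting lymphocytes on their PMA response and monocytes on their LPS response.

Passing those controls doesn't remove the need for priming. B cells respond to ADP-heptose unprimed, but T cells and monocytes respond minimally until primed with IFN-γ. Include a parallel set given 1,000 U/mL IFN-γ for 16 hours, with its own vehicle tube, and make your calls from both sets.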